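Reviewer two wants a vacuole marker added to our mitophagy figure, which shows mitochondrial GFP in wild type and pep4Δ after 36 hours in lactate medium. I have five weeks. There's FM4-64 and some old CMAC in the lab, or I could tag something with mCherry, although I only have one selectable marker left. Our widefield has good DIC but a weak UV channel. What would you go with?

I'd spend the last marker on Vph1-mCherry in both strains. A membrane outline lets you show that the GFP is inside the vacuole, and it avoids relying on dye uptake after 36 hours in lactate. It also suits pep4Δ, where the lumen fills with undigested autophagic bodies.

Tag the endogenous C terminus using a PCR cassette with 40 to 60 bases of homology, and transform both strains in parallel. Allow two weeks to get two PCR-verified clones of each, two for three replicates, and one spare. Check that they grow like their parents on lactate, since impaired V-ATPase function compromises respiratory growth.

Image live cells in their own medium, taking short z-stacks at 0.3 to 0.5 µm steps with matched exposures. Show single central planes alongside DIC, because projections can make overlying mitochondria look internal. Expect diffuse vacuolar GFP in wild type and puncta within the rim in pep4Δ. Those bodies jiggle, so keep exposures short and take both colours at each plane. Vph1 can look patchy and partly enter the lumen in older cultures, which is normal, but check the rim against DIC. Score at least 100 cells per strain per replicate blind, and include an early time point as the baseline.

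While the transformants grow, try FM4-64 as insurance. Pulse with 20 µM for 30 minutes, wash, and chase for about three hours in spent lactate medium from a parallel culture, since YPD would change the physiology. Delivery slows near stationary phase, and pep4Δ can be slower still, leaving dye at the cell surface and in puncta at three hours. Timing in lactate is uncertain, so try three, four and five hours for each strain, staggering the pulses to image everything at 36 hours. If rims stay poor, try labelling at the shift into lactate, accepting some dilution with growth. Clear rims in most cells of both strains would answer the reviewer, and that becomes the better route if another revision needs your marker. Include a dye-only control to check for signal in the GFP channel.

I'd skip the CMAC, as an old stock and weak UV are unlikely to give you a convincing panel.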